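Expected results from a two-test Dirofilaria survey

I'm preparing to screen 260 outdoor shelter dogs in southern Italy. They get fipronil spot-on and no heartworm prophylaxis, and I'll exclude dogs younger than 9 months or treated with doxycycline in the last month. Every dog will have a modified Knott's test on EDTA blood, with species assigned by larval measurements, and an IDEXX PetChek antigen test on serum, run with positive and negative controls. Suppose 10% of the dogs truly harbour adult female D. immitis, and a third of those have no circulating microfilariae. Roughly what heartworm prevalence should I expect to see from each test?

I start with 26 infected dogs out of 260, of which about 17 have circulating microfilariae. Knott's test sees only those larvae, so its ceiling is about 6.7%. Dirofilaria repens and Acanthocheilonema reconditum also occur in southern Italy, but measuring the larvae, helped by head and tail shape, should separate most of them. Fipronil will not suppress microfilariae.

PetChek responds to antigen shed mainly by adult females, so it should also find most of the nine occult infections. I wonder, though, what it would show if there were no heartworm at all. Probably not quite zero, because Angiostrongylus vasorum, Spirocerca lupi and sometimes D. repens can cross-react. These outdoor, unprotected dogs could carry any of them, and kit controls would not reveal it. As a rough estimate, if 10 to 20% of the other dogs carried such worms and a tenth of those reacted, I would gain two to five positives, or one to two percentage points. A much larger excess would need a shelter with heavy transmission of one of these parasites.

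I also consider hidden antigen. Infections with only one or two females can fall below detection, and host antibody can mask antigen in immune complexes. Losing roughly 10 to 20% of true infections would cost three to five dogs. These errors oppose each other, although they need not balance. Heating the serum can release antigen, but it also increases cross-reactions, so I would not treat that as confirmation.

I would expect about 6 to 7% by Knott's test, or around 17 dogs, and about 10% by antigen, or around 26 dogs, with roughly 8 to 12% plausible from these biases. A few microfilaraemic dogs may be antigen-negative. Before calling any individual antigen-only dog an occult heartworm case, I would check for D. repens, run Baermann and faecal flotation tests, and use echocardiography where feasible.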